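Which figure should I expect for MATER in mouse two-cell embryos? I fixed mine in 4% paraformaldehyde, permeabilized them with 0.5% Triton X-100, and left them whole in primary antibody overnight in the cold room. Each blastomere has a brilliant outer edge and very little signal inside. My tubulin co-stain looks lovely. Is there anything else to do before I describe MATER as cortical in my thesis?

Most people would first add detergent or incubate longer to reach the center. However, elapsed time itself can give lattice proteins like MATER a false ring after paraformaldehyde, even in plain buffer. Tubulin is much less affected, so it cannot reassure you. Fix fresh embryos and finish staining that day, using a one-hour primary at room temperature. Not every lab sees this, so leave some siblings in buffer overnight before the same stain. A stronger edge relative to the interior indicates an artifact. Mild apical enrichment may be real, but verify it in sections.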